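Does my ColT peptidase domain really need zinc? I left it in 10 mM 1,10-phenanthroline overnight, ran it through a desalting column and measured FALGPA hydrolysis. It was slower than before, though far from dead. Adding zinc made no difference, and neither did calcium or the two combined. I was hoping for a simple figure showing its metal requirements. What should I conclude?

Start again with fresh enzyme and swap the phenanthroline for EDTA. With this domain, a night in phenanthroline can permanently cost around half the activity, so your failed rescue is no evidence against a zinc requirement. EDTA inactivation can be reversed, provided that zinc and calcium go back together.

Use 10 mM EDTA overnight at 4 °C and carry a chelator-free tube through everything. Exchange both into 250 mM Tricine, 400 mM NaCl, pH 8.2, then split each four ways: nothing, 10 µM ZnCl₂, 10 mM CaCl₂, and both salts. After 30 minutes cold, assay at 25 °C with the same additions. Call the chelator-free sample with both salts 100%.

Look for a rise of about fourfold with the pair and little with either alone. Don't keep stripping because the baseline isn't zero, as leftover activity is normal. An extra cuvette containing 1 mM EDTA will give you the lowest rate.

Not every lab sees this pattern, so try an aliquot before committing your stock.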